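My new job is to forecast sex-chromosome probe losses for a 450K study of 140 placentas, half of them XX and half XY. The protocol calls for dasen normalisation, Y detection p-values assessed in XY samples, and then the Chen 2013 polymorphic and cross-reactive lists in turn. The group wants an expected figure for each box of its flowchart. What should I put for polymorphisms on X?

Background signal from XX samples could wipe out most Y probes, but assessing detection in XY samples takes care of that. I'm less comfortable with my obvious shortcut, which is to multiply a whole-array fraction by the size of one chromosome. That treats someone else's inventory as evenly compiled. If its source passed over a category, the number removed there will be zero, regardless of how many deserve removal.

The shortcut gives me over a thousand X probes, whereas this particular polymorphic list holds none on X or Y. That probably traces to its early 1000 Genomes reference. The group could easily read an empty box as "no affected probes", especially when the cross-reactive list removes probes from both chromosomes in the next box.

So I'll make the forecast by matching each list to the manifest and counting per chromosome. Under the present protocol I must write "0, X unfiltered for polymorphisms". I'll recommend a later annotation such as dbSNP 147, with minor allele frequency above 1%, and pencil in 150–180. Once it has run, I'll enter the actual removals beside the version and cutoff.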